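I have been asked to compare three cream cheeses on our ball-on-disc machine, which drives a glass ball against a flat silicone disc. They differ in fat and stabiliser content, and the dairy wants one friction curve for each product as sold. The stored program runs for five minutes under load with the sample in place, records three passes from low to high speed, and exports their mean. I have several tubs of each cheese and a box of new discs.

Those five minutes of rubbing happen with the cheese already on the disc. Cream cheese is an emulsion, and sliding can apparently merge its droplets into a persistent fat film. I could be measuring that film before the first point is logged. It would lower friction by a different amount for each recipe, so I cannot count on the error cancelling. Exporting one mean would hide the change as well.

I will rewrite the program and work in this order.

1. I will delete the preliminary rub and save all three ascending passes individually. Each replicate gets untouched cheese on a clean disc, with identical spreading and resting time.

2. At each speed I will calculate the mean and standard deviation across loadings, keeping the pass numbers apart. The dairy gets the mean of pass one as its product curve, because that is nearest to what is in the tub. The other two go in a stability figure.

3. Before smoothing, I will search every first pass for a local dip. In spreads, one around 0.3–0.5 mm/s may signal coalescence, but this machine could put it elsewhere. Points beyond it may describe altered cheese.

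4. For each loading I will calculate (μ₁ − μ₃)/μ₁, using peak friction in passes one and three. Little loss, a steady peak width and no dip would suggest that the cheese withstands shear.

5. I will compare first passes at the boundary peak and at 5, 50 and 150 mm/s, then see whether later passes change the order. A gap found only below the proposed eating range of 2–200 mm/s might go unnoticed in the mouth.

6. I will run a stable Newtonian oil on a new disc. Similar drift would tell me to condition and clean the discs before adding cheese.

The film is an inference, mostly from model spreads, so I will also examine rubbed and unrubbed cheese under the microscope. If the controls show that only the disc changes, later passes are usable.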